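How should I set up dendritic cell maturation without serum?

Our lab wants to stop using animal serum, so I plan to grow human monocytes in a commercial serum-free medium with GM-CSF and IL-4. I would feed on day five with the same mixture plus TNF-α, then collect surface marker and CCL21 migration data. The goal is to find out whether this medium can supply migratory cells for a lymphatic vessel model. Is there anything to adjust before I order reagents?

Drop IL-4 from the day-five mixture, and get rid of the medium the cells have been sitting in.

In serum-containing cultures, keeping IL-4 during TNF-α maturation leaves cells with only a third to a half of the surface CCR7 they would otherwise have. They also migrate less and are poorer at activating T cells. That has not been established for serum-free medium, but omission is the sensible precaution. CCR7 is the receptor for your CCL21, so your current schedule could lead you to reject a perfectly good product.

Here is how I would run it.

1. Differentiate for five days with both GM-CSF and IL-4, as you intended. You still need to order IL-4 for this stage and for any cells you keep immature.
2. Recover the cells, pellet them and remove the supernatant. Wash thoroughly in cytokine-free medium. A half-volume feed would leave IL-4 behind, and in serum cultures even 1 ng/mL reduces CCR7.
3. Resuspend in fresh serum-free medium with 1000 U/mL GM-CSF and 20 ng/mL TNF-α. These amounts come from the recipe in RPMI with 10% fetal calf serum. Don't swap in IL-13, which is another CCR7 suppressor.
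4. After 48 hours, stain both CCR7 and CD83. The latter is much less sensitive to this problem and should not be your only criterion.
5. Put the cells on 8 µm filters above 500–1000 ng/mL CCL21 for five hours. For each preparation, run filters above medium alone and deduct that background.
6. If you also want to measure IL-12p70, restimulate a separate aliquot with 250 ng/mL soluble CD40L for 24 hours. TNF-α by itself won't give detectable amounts.

Judge the new medium on the CCR7 staining and background-corrected migration of cells matured without IL-4.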